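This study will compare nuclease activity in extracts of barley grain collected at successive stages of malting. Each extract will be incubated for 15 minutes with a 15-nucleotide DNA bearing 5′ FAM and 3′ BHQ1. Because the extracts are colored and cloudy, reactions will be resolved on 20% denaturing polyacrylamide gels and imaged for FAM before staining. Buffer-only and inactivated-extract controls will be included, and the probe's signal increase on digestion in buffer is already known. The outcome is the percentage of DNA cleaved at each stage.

Band intensities will be corrected with a brightness factor measured on the gel. The value from buffer will not be used, nor will a FRET distance estimate, because BHQ1 can lose most of its quenching during the run. Intact probe may then be more than half as bright as product, and assuming strong quenching could make a half-digested sample appear only about one-fifth digested. Chemical modification of BHQ1 is the probable but unconfirmed cause, and the size of the effect is not established for this probe.

Each gel will therefore carry equimolar intact and completely digested standards. After background subtraction, f will be the digested standard's total product signal divided by the intact standard's signal. The percentage cleaved will be 100 × P/(P + f × S), where P is the summed product signal and S is the full-length signal. Bands will be assigned by mobility against the controls.

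P + f × S should remain constant across equally loaded lanes. An increase with digestion will indicate that f is too low, while a decrease will indicate that f is too high or material has been lost.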